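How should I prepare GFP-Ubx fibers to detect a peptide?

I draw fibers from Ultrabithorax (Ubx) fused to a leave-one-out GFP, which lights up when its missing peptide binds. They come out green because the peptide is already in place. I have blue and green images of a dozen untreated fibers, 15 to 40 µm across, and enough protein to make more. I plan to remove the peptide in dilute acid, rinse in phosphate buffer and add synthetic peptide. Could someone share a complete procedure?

Best answer: Put 1.25 M NaCl in both the acid and the refolding washes. Dilute acid can leave fibers permanently dark, apparently because negative residues around the emptied pocket stick to positively charged Ubx on neutralization and block rebinding. Salt screens this attraction. Aim for 1.0–1.25 M, since 0.5 M is too little and 1.5 M leaves high background. Detergent cannot replace it.

If you can, draw new fibers from 10% fusion and 90% plain Ubx to limit fluorescent oligomers. Pick those 10–20 µm across, as thicker ones seem to retain peptide.

Make four baths, all containing 50 mM Tris and 50 mM NaH2PO4, and soak for 10 minutes in each.

1. Strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. Wash at pH 8.75 with 0.3 M NaCl. The lower salt here is intentional.
3. Wash at pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. CHAPS helps clear the SDS.
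4. Repeat bath 3 with 20 mM imidazole.

Incubate overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, alongside stripped fibers given no peptide. Normalize green fluorescence to diameter and blue dityrosine fluorescence, then to untreated fibers.

For your own construct, try 0.5–1.5 M NaCl in 0.25 M steps and keep the best ratio of signal with peptide to signal without. If both groups are dark, suspect blocked pockets or failed refolding and raise the salt. If both are bright, reduce salt, diameter or fusion fraction.

The blocking mechanism is inferred, and the recipe rests on one sensor and scaffold with few replicates. It is established only for one cycle with abundant peptide, so measure reuse and detection limits yourself.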